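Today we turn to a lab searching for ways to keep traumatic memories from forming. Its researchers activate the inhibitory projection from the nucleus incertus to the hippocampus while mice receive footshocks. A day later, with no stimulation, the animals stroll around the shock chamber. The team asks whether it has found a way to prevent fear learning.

Remember what that pathway inhibits: somatostatin interneurons. Quieting them during shocks can leave a memory that surfaces when they are quieted again, so a strolling mouse may still have learned.

You must therefore repeat the stimulation, without shocks. Record two minutes dark, three lit and two dark, in a new chamber and the shock chamber, counterbalancing their order. Why both? Suppressing these interneurons can evoke freezing somewhere new, while other manipulations may need the original surroundings. If freezing rises and falls with light, and only after stimulation-shock pairing, fear was stored. Laboratories report different outcomes, so test your own preparation.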